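An analyst who sees the exact mass of a two-sugar bacterial surfactant will assume that the bacteria made it. However, the one-sugar form can give that signal weakly, probably by acquiring a second sugar in the spectrometer's ion source.

An enzymologist likewise trusts that the compound recovered is the one the enzyme released. But surplus iron in an oxygenase assay can substitute an isomer for a peroxide product, probably by splitting its oxygen–oxygen bond. Both workers risk crediting an organism with the chemistry of their own method.

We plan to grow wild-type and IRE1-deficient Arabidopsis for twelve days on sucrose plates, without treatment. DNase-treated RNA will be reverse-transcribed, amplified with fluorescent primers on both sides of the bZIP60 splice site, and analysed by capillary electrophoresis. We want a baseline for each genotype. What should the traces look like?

Once again an abundant molecule undergoes a reaction before anyone sees it, so traces of altered forms are possible. Unspliced cDNA takes the place of the surfactant or peroxide, and PCR that of the ion source or iron. The analogies cannot say where a by-product will run, but for bZIP60 it is known to fall at the spliced position, probably because of the double hairpin. Expect a small peak in both genotypes, which could be misread as basal activity in one and IRE1-independent splicing in the other.

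Amplify genomic DNA alongside, with matched unspliced input and identical cycling, and subtract its spliced-size signal. The mutant should correct to about zero, and untreated wild type may too. Include a DTT-treated positive control. If detecting the small peak saturates the large one, express each baseline as corrected copies from a spliced RNA standard curve.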